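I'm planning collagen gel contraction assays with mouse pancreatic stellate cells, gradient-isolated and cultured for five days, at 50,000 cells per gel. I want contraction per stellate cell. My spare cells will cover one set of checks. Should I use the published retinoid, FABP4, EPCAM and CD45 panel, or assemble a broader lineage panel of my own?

Your denominator depends on markers telling one cell type from all its neighbours. When a neighbour shares them, a per-cell result becomes an average over both. People sorting dendritic cells from marrow cultures underestimate T cell activation this way, because weakly stimulating precursors fall in the same gate.

Your neighbour is mesothelium, which wraps the pancreas. The published panel can look excellent with a third of the culture mesothelial, so each gel could hold far fewer stellate cells than you think.

Build your own, and aim it at that distinction. Co-stain SCA1 for fibroblasts and GPM6A for mesothelium when you cast the gels, and compare Dpt with Msln and Upk1b by qPCR. If you find much mesothelium, sort retinoid-positive, F4/80-negative, SCA1-positive cells and recheck them before counting out your 50,000.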